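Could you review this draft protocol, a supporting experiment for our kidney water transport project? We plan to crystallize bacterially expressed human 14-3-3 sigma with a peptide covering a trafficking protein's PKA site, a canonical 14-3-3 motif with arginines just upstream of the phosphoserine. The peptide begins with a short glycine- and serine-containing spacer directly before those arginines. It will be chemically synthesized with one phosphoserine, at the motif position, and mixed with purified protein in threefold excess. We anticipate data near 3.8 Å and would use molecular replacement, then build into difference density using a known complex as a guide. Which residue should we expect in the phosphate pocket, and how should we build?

At 3.8 Å your map will show the path of the peptide and a strong feature for the phosphate, but few side chains well enough to read the sequence. The assignment therefore has to rest largely on chemistry.

The spacer serine might seem a rival for the pocket, since the two sites could look alike at this resolution. That would matter if you were phosphorylating enzymatically and could have modified both. Your peptide is synthesized with a single phosphoserine, however, and an unmodified serine is a very poor competitor for that basic pocket. Bacterial expression of the 14-3-3 does nothing to change the peptide's phosphorylation. Locating the phosphate therefore fixes the register, and the conserved binding mode of canonical motifs gives you the direction.

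Sulfate or phosphate from the crystallization solution could occupy the same pocket, but would give an isolated peak, whereas bound peptide gives density continuing along the groove. Threefold excess at crystallization concentrations should also give high occupancy for a typical canonical motif. Model bias could imitate a peptide if you carried one over from the search model, but building into difference density after replacement with the protein alone avoids that.

Expect the motif phosphoserine in the pocket, with its phosphate held by Arg56, Arg129 and Tyr130, and Lys49 nearby. Place and refine the protein first, then anchor the phosphoserine in the difference peak and extend in both directions, using the known complex to guide the extended backbone. Use the usual tight geometry, reference-model restraints and conservative B-factor treatment, and stop where the density stops. You will probably see only a few residues on either side, with the spacer disordered and the arginine side chains poorly defined, so the model will support groove occupancy better than individual contacts.

The risk of assigning the wrong residue is negligible with this peptide, and you can go ahead with the protocol as drafted.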